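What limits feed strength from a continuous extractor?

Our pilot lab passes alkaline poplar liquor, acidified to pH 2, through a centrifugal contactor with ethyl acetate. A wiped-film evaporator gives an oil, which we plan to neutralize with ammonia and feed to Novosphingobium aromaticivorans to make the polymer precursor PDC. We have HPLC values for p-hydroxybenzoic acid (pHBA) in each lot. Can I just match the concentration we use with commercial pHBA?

Matching pHBA concentrations is the usual approach, but it overlooks the ammonia consumed by everything else in the oil. At pH 2, a contactor collects other acids just as a funnel does. You may need about four ammonium ions per pHBA and lose over half your yield, despite the additional aromatics.

Run the contactor at pH 5.5, with two passes at equal phase volumes. Then strip the ethyl acetate repeatedly with plain water, replacing lost solvent, until little pHBA comes across. Concentrate that water to about 75 mM and neutralize it with ammonium hydroxide.

Judge each lot by R, its molar ammonium-to-pHBA ratio, repurifying or dilating the feeding schedule only after you have diluted any lot far above 1. Keep R × pHBA plus net ammonium from pH control under roughly 100 mM. A clean lot can be fed at 45 mM with 50 mM glucose, in increments that hold the reactor below 20 mM pHBA.

Support for these settings is slim, and the other acids may themselves be inhibitory, so verify recovery and conversion on a small lot.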